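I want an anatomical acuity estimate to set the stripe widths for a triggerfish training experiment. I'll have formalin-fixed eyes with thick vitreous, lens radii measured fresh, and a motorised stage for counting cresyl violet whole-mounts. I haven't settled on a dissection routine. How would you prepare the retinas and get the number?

Many would worry about lens shrinkage, but your fresh measurements take care of that.

I would attend to the fact that your stain is applied from outside to something coated. Where a reagent penetrates poorly, less of the target registers, and the shortfall looks like scarcity. Chemists meet this with coarse cellulose, which reads low in glucose after an acid treatment adequate for fine powders, probably because the acid is slow to get inside.

For you, gel left on the retina would shield neurons from the dye. You would underestimate acuity, and might choose stripes too coarse to find the fish's limit.

In fish like yours, vitreous can be hardest to clear centrally and along the horizontal meridian, just where cells crowd most. The resulting weak staining can probably turn a continuous streak into patches and depress the peak two- to threefold, while the margins count normally.

Keep spare eyes. Take off the vitreous thoroughly without scraping the cell layer, then go over the meridian again. Mount ganglion side up, dry overnight in formalin vapour, and stain. If the likely streak is fainter than the periphery, start another retina. Once staining is even, count about 200 sites, resample the peak at half the grid size, and calculate acuity from that peak.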